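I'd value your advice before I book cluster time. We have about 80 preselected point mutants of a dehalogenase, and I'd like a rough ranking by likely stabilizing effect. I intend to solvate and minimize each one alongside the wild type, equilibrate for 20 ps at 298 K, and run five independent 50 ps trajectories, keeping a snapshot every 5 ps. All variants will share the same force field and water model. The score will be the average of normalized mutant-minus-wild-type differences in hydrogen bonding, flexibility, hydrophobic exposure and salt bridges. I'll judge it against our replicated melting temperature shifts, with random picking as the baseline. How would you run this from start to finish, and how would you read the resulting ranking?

In 50 ps, side chains and nearby water relax around a substitution, but the protein comes nowhere near unfolding. So the score reports how comfortably each mutation fits the native structure. Is that too little? It would be for predicting melting temperatures, but you want a rough ordering and are testing it against measurements, so I'd go ahead.

I'd build every variant from one structure with consistent protonation, minimize, and equilibrate each replicate with its own velocities. That totals roughly 30 ns, which is a modest booking. Average the ten snapshots within each run, then the five runs, and subtract wild type. Scale each feature by its spread across mutants, with signs set so that more hydrogen bonds and salt bridges, less flexibility and less hydrophobic exposure all score favourably. Fix that recipe before looking at the melting data.

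Then I'd read the ranking in broad tiers, treating neighbours as ties. Compare the share of stabilizers in your top 20 with repeated random draws of 20 from the same 80. Clear enrichment means the score adds something beyond your preselection.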